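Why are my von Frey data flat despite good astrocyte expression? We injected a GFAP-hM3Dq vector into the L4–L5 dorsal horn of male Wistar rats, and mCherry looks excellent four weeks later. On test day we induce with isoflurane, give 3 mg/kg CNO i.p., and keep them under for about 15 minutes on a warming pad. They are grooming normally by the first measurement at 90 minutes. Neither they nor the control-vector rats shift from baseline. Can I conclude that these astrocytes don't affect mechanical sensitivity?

**Best answer:** Flat thresholds like these can arise when astrocytes are activated while the animal lies still. Aβ input from touch and movement during the first minutes appears to determine the direction of plasticity. With it, nociceptive synapses strengthen, and without it they weaken. Your astrocytes may have responded perfectly well, but being awake at testing cannot replace the input missed at dosing. Near-baseline values, including on later days, are what I would expect.

Before drawing a conclusion, do this:

1. Habituate the rats to restraint and take fresh baselines.
2. Assign both vectors to awake and anesthetized dosing, with CNO for everyone. Choose group sizes from pilot variability.
3. Inject the awake groups i.p. and release them immediately. This is the change that matters most. Keep handling uniform and film at least 15 minutes of activity.
4. Leave the anesthetized groups untouched, ideally dosing through a previously implanted cannula.
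5. Test at roughly 1.5, 4.5, 24 and 48 hours.
6. Calculate each rat's change from baseline. Within each dosing condition, subtract the mean control-vector change from the mean hM3Dq change, then compare those two differences.
7. Confirm expression in the new animals, and check that the awake hM3Dq group became hypersensitive. It should recover in about two days, and heat thresholds may not move.
8. For supporting evidence, stain separate animals for c-Fos and Pax2 at 90 minutes. Anesthetized dosing should label more Pax2-positive inhibitory neurons and fewer presumed excitatory ones than awake dosing.

If the awake group is also flat, investigate the CNO and receptor function before interpreting the anesthetized group.

The sensory account relies mostly on electrophysiology, and this design won't distinguish it from a direct action of isoflurane. It will tell you whether your dosing routine cost you the phenotype. Don't assume the same holds in females or chronic pain models.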